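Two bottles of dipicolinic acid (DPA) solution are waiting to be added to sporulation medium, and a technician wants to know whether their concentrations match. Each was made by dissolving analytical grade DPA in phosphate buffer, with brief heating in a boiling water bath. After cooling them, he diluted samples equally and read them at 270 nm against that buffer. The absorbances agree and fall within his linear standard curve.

An absorbance reading is the sum of contributions from everything in the light path. At 270 nm, we can write A = kc + B + S, where c is DPA concentration, k is the calibration slope, B comes from buffer and cuvette, and S comes from other dissolved substances. Blanking removes B, so the apparent concentration is c + S/k.

The usual calculation therefore depends on S being negligible. In spore extracts, proteins, nucleotides or other material can make S large enough to disguise an almost complete lack of DPA. There, one estimates S from an unboiled portion of each preparation, subtracts it, and confirms the answer by terbium fluorescence.

These bottles hold only pure DPA and buffer. No spores or medium have entered them, so S is effectively zero and the blank accounts for the whole background. The expression reduces to c = blanked A270 / k.

The technician should divide each reading by his slope and multiply by the dilution factor. His equal absorbances do mean equal concentrations, and he can use either bottle.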